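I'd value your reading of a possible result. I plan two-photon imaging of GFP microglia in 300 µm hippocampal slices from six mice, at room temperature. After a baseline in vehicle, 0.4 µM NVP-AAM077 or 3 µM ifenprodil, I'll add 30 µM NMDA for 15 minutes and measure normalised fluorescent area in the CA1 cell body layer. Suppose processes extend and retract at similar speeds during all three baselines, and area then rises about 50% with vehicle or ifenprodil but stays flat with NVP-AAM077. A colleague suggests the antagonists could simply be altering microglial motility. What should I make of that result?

My first thought is to ask what your colleague's explanation predicts. To erase a 50% rise in area by impairing movement generally, NVP-AAM077 would have to slow processes substantially. That should be visible during the baseline, when the drug is already present, yet extension and retraction speeds are similar in all three conditions. Ifenprodil also leaves both baseline movement and the response intact. A subtle slowing could escape notice, but it would hardly produce a flat trace.

I can imagine a narrower version, because resting surveillance and directed outgrowth use partly different machinery. The drug might spare the first while blocking the ATP and P2Y12 signalling that drives the second. That would require a nearly complete off-target effect at only 0.4 µM, however, whereas blocking NMDA receptors at that concentration is expected. I consider it unlikely. Showing that processes still converge on an ATP pipette in NVP-AAM077 would test it directly, but the main reading does not depend on that addition.

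I would take more care over the subunit assignment. NVP-AAM077 has only a modest preference for GluN2A over GluN2B, and at this concentration it can inhibit some GluN2B receptors too. Ifenprodil, meanwhile, only partly inhibits receptors containing both subunits. Its lack of effect argues against a requirement for receptors with two GluN2B subunits, but leaves room for mixed receptors.

I would read the result as a real block of NMDA receptor-triggered process outgrowth, with a general motility defect effectively answered by your baselines. The likeliest sequence is that NMDA activates neurons, which release a purinergic signal that draws microglial processes into the cell body layer. The drug pattern favours GluN2A-containing receptors, although proving that subunit's necessity or its neuronal location would take a targeted genetic test.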